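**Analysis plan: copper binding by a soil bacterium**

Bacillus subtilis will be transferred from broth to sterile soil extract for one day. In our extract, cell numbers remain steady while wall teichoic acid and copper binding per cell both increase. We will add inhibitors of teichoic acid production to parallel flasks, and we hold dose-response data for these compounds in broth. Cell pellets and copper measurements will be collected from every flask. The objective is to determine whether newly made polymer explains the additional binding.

Broth potency will not count as evidence of inhibition, because a drug may leave polymer accumulating in non-dividing cells. We will compare first-step and later-step inhibitors at doses shown to be sublethal by plating, without presuming which works in soil extract. Polymer and its D-alanine will be quantified from equal cell numbers. For each readout that rises, we will calculate (inhibitor − broth)/(untreated soil extract − broth). Copper binding will be interpreted only for treatments giving values near zero. Otherwise we will change the dose or compound, since unchanged binding could simply reflect a failed block.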